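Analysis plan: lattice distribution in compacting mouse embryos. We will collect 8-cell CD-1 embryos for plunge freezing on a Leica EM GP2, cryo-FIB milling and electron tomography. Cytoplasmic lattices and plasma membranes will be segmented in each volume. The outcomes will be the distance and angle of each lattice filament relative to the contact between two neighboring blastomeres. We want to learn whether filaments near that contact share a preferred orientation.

Choice of specimen. Embryos will be frozen intact in 7.5% each of DMSO and ethylene glycol. That dose is excessive when it is carried over to isolated 6/8-cell blastomeres, which vitrify at 2.33% each and are the better specimen when a high-resolution average demands many particles. Our outcomes, however, are measured from the contact between two cells. Dissociation would destroy that contact, and the reduced dose applies to separated cells. The conventional preparation is therefore the correct one.

Freezing. Embryos will pass through KSOM containing both cryoprotectants, at 1.75% each for 3 minutes, 2.33% each for 3 minutes, 3.5% each for 6 minutes and 7.5% each for 3 minutes. They will then be placed on grids, blotted and plunged.

Milling and imaging. Lamellae will be milled manually at positions that cross a boundary between blastomeres. We accept a smaller yield per embryo than automated milling of single cells would supply. Tilt series will be recorded on one microscope with consistent settings, and thickness and defocus will be logged for each.

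Inclusion. A tomogram will qualify if its cytoplasm is vitreous and both apposed membranes can be traced. These decisions will be made before any filament is measured, so that an interesting arrangement cannot influence selection.

Measurement. We will trace each filament's axis, find its shortest distance to the contact membrane, and calculate its angle to the local membrane plane. These quantities require recognizable filaments and membranes, which intact embryos provide. Interpretation will allow for the missing wedge, which makes some orientations harder to detect.

Comparison. Angles will be summarized by distance from the contact within each embryo. The embryo will be the unit of replication, since filaments in one lamella are not independent. If too few lamellae capture a contact, we will prepare additional intact embryos at 7.5% each and continue milling by hand.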